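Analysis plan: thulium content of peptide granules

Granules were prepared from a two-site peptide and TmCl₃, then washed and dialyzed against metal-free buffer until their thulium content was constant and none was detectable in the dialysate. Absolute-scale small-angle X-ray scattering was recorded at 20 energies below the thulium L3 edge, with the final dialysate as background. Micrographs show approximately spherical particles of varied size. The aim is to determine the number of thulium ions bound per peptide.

A homogeneous-sphere fit overstates binding when aggregates in excess lanthanide solution accumulate unbound salt, since the fit assigns that metal to the peptide. These granules were dialyzed to constant metal content and measured without free thulium, so the remaining metal can be treated as bound. We will use the ordinary homogeneous model. A separate salt phase would only add poorly determined parameters.

1. We will subtract the dialysate and solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at every q, with f′ and f″ taken for thulium. The nonresonant, cross and resonant terms must obey I_R ≥ I_C²/I_S within error.

2. Particles will be represented as lognormally distributed spheres of peptide·Tmₓ and water. The complex has volume fraction φ, mass density d, formula mass M and Z electrons.

3. Its number density will be n = φdN_A/M, expressed per cubic ångström. The contrast is then Δρ = nZ − 0.334φ, and the thulium density is n_Tm = xn.

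4. One joint fit will use I_S = Δρ²P, I_C = Δρ·n_Tm·P and I_R = n_Tm²P. Here P = rₑ²N⟨V²F²⟩, for classical electron radius rₑ, particle concentration N, volume V and normalized sphere amplitude F. The adjustable quantities are x, N, d, φ, mean radius and distribution width. Because N and φ trade off, we will not interpret them individually.

5. We will report x as the bound ratio. Its uncertainty will come from a chi-squared profile with the other parameters refitted, repeated across plausible limits on d.

6. We will confirm that x times the aggregated peptide concentration does not exceed the thulium in the sample. A redispersed pellet will provide an independent ratio through ICP-OES and ultraviolet absorbance, which we will prefer if the profile is broad.

A ratio modestly above two will be considered plausible, as carboxylates outside the designed sites can also hold ions.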